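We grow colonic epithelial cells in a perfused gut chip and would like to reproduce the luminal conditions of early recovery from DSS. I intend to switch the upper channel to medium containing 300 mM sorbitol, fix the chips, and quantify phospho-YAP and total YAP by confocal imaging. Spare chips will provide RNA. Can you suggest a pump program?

Program a 20 minute exposure to 100 mM sorbitol, timed from its arrival at the cells. Recovering colon rises by only about 100 mOsm/kg, and intensity determines the direction of the response. Expect this mild step to decrease phospho-YAP relative to total YAP and induce CTGF, through OXSR1 and seemingly independently of NLK. At 200 mM or above, phosphorylation increases, so 300 mM would misrepresent recovery. Reports are mixed and chips may behave differently, so first locate your own reversal using 0, 50, 100, 200 and 400 mM on equally dense monolayers.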